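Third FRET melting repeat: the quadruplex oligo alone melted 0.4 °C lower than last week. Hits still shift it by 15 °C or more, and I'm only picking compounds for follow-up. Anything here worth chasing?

No, a 0.4 °C difference is normal variation between FRET melting runs, and it has no bearing on hits that shift the Tm by 15 °C or more. Calculate each shift against the oligo-only wells on the same plate, average your three repeats and pick your compounds, treating any within about a degree of each other as tied.

If you have more hits than you can follow up, choose the ones that keep their shift with excess duplex competitor, since selectivity will tell you more than a fourth repeat.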